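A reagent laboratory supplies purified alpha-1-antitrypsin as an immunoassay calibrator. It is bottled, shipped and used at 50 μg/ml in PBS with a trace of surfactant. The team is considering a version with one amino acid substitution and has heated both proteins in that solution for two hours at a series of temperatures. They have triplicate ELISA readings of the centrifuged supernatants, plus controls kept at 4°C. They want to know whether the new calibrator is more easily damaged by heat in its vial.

The antigen left after heating depends on both the protein and its surroundings, because molecules are lost by unfolding and then sticking together. A comparison therefore applies to the medium in which it was made.

When the question concerns cells, this matters greatly. Abundant macromolecules favour association and can expose a defect invisible in buffer, so both proteins would need testing with and without a crowder such as 30% Ficoll. This calibrator, however, spends its working life in the same dilute solution in which it was heated. The existing design is the right one, and the calculation follows from it directly.

1. Let C be the starting concentration, k the ELISA response per unit of protein, and f(T) the fraction still soluble and detectable after heating at temperature T. Within the linear range, the blank-corrected reading is A(T) = kCf(T).
2. The cold control defines f = 1, so its reading is kC. The percentage remaining is therefore R(T) = 100 × A(T)/A(4°C). Using each protein's own control cancels differences in antibody recognition.
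3. Loss accelerates steeply with temperature, so R falls from about 100 towards zero. A convenient empirical curve is R(T) = 100/[1 + exp((T − T50)/s)], where T50 is the midpoint and s sets the width. Fit each replicate, checking that the readings span the transition.
4. Since concentration, medium and heating time were shared, the relevant comparison is ΔT50 = T50(new) − T50(original). Calculate its confidence interval from the replicate fits.
5. An interval wholly below zero shows that the new protein is more heat-sensitive. A narrow interval around zero supports comparable heat tolerance in the vial, while a wide one calls for more replicates.

The team can report this result as it stands, as a measure of irreversible antigen loss over two hours in the product's own formulation.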